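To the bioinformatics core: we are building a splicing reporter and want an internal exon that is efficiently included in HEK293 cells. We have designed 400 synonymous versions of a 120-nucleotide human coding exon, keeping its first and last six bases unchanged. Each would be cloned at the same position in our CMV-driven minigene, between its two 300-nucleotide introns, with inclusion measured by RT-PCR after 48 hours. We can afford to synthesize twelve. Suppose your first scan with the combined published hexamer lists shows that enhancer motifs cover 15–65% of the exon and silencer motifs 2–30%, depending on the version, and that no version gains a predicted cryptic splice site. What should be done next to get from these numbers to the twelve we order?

The 400 versions share their length, encoded protein, terminal bases and flanking introns, so the splice sites are essentially constant and the differences lie in the exon interior. Enhancer coverage of 15–65% and silencer coverage of 2–30% give plenty of spread to select on. The aim is one well-included exon, so the scores only need to enrich for good candidates before RT-PCR decides.

Combined hexamer lists match a large share of any sequence, which makes me wary of reading 65% as an absolute measure of strength. Would a shuffled background help? It would show whether motifs are enriched beyond chance, but a motif that arises by chance can still bind a protein, and these versions are already directly comparable. I would not delay the order for that.

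Cryptic splicing is a smaller worry because the scan found no new sites, and unexpected product sizes would show on the gel. Nonsense-mediated decay should not distort the comparison either, since synonymous changes add no stops in the intended frame and skipping 120 nucleotides preserves that frame. RNA folding could hide a splice site in an individual version, but predictions for nascent RNA are too uncertain to make a useful filter.

The more plausible way to waste the budget is to order twelve near-identical sequences. The highest scorers may share the same few codon choices, and one unrecognized silencer could then spoil them all. Choosing dissimilar sequences among the leaders costs very little.

I would rank all 400 by enhancer coverage minus silencer coverage, take roughly the top forty, and order eleven from that group, working downward and passing over any that closely resemble one already chosen. The twelfth should be the native exon, which shows whether recoding improved anything in this minigene. Then measure inclusion at 48 hours as planned and keep the best. I am fairly confident that this set will contain an efficiently included exon, though much less confident that the measured order will follow the predicted one.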